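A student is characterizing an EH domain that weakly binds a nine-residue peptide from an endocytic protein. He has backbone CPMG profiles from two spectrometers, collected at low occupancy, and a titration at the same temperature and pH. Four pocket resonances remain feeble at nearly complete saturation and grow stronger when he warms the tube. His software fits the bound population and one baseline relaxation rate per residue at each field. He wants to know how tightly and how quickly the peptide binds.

What do the four resonances suggest? They point to exchange among bound conformations, which raises the bound R2, provided that residual free-bound broadening is small.

Why might his software mislead him? Assuming equal R2 values pushes the fitted population down. Kd can be about tenfold too high despite correct |Δω|, though the typical error is unknown.

What should he do? He should take Kd from the titration and fix pB = [S − √(S² − 4PL)]/(2P), with total protein P, total peptide L and S = P + L + Kd. A Bloch-McConnell fit with separate free and bound R2 values then gives koff = (1 − pB)kex and kon = koff/Kd, which he should compare with the default results.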